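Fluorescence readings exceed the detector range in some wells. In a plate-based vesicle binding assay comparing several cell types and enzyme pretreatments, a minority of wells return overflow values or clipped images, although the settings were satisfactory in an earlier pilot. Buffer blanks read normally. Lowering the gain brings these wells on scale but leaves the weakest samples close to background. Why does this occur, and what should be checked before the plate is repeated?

Most likely, the full experiment spans a wider signal range than the pilot did. Cell types differ in size, number and binding capacity, and enzyme treatments can raise binding as well as lower it. Normal blanks argue against a buffer or general instrument problem, but do not exclude aggregates or cell autofluorescence.

Map the overflowing wells onto the layout and inspect them at a short exposure, then check the following in order:

1. If replicates agree and the signal sits on cells, strong binding is likely. Use two acquisition settings, and normalize to cell number or area. If these wells received heparinase, it may have removed a barrier, since heparan sulfate can hinder vesicle attachment to fibroblasts. The direction varies by system, so check each cell type against its own mock.
2. If scattered wells contain very bright clumps, suspect vesicle or dye aggregates. Repurify by size exclusion after labeling and include a dye-only control processed identically.
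3. If brightness follows one vesicle preparation, check particle count and stock fluorescence, since cleanup after digestion can change concentration. If it follows rows or columns, check dispensing and washing.
4. If cells are bright without vesicles, autofluorescence is responsible, and a far-red label usually helps. If the bright cells are rounded or damaged, check viability and soften the pretreatment, since dead cells accumulate label.

Before repeating, confirm that gain, exposure, focal height and plate type match the pilot. Use the existing plate to choose a low setting that puts the brightest valid well at about 70 to 80% of full scale, and a high setting that separates weak samples from cells without vesicles.

Read the whole repeat plate at both settings, including a twofold dilution series of labeled vesicles. After background subtraction, use the dilutions that are linear in both reads to put them on one scale. Exclude saturated readings, since their true values cannot be recovered.

If weak samples remain near background, more flashes or imaging fields will improve precision, and phenol red-free buffer can lower background. If bright samples still overflow, reduce the vesicle dose across all conditions and compare the weak ones separately at a higher shared dose.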